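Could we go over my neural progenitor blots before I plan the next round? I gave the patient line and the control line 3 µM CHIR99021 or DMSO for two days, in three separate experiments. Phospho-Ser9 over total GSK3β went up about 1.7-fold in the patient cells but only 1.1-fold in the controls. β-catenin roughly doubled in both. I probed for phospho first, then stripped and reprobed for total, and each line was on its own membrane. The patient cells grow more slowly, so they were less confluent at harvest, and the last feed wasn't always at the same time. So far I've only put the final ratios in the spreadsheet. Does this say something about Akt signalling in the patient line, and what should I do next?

Not yet. CHIR99021 inhibits GSK3 at the ATP site and doesn't need Ser9 phosphorylation, so any change there is indirect. Akt is also only one of several kinases for that site, alongside RSK, S6K and PKA. Your firmer result is that β-catenin doubled, so the drug worked in both lines.

Check the denominator first. A day or two of CHIR can lower total GSK3β in neural cells, and a fall of about 40% would give your 1.7-fold with no gain in phospho signal. Whether your lines differ in this is something only the separate bands can show.

I'd also suspect the culture conditions, because Ser9 responds to fresh insulin and growth factors, and sparser cells deplete their medium more slowly. Next is the blotting. Stripping can remove protein unevenly or leave phospho signal behind. Separate membranes still allow fold changes within each line, but can't tell you whether the patient cells simply start lower.

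Before growing anything, go back to the images, check for saturation, and enter phospho and total separately for each experiment, each normalised to GAPDH or a total protein stain and then to matched DMSO. See whether phospho rose or total fell, and whether all three repeats agree. If you have lysate left, run both lines on one gel, using two-colour detection or duplicate blots instead of stripping. If the difference disappears, it was probably the blotting. If total is still lower with even loading, that fits a drug response.

For the next round, seed the patient cells more densely so that both lines reach about 70% confluence, and fix the last feed at, say, 24 h before harvest. Lyse cold with phosphatase inhibitors, block in BSA, normalise to a total protein stain, and report both bands alongside the ratio. Add phospho-Akt Ser473 and total Akt, again over three experiments.

To test Akt directly, withdraw insulin and growth factors for about 4 h, then give 100 nM insulin for 15 minutes, with or without an hour's pretreatment with 1 µM MK-2206. Remember that N2 and standard B27 both contain insulin. A reproducible difference in phospho-Akt, with a Ser9 response that the inhibitor blocks, would support your idea. You would then need more lines or an isogenic control to link it to the disease.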